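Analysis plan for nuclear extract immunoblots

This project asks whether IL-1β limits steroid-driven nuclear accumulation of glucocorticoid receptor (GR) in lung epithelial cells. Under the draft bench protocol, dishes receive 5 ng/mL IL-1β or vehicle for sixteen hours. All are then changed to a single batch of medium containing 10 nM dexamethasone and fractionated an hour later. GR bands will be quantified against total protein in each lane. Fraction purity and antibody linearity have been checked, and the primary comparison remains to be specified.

The primary comparison will be continuous IL-1β exposure against steroid alone. This requires amending the protocol to add 5 ng/mL IL-1β with the dexamethasone. The shared medium would withdraw the cytokine, and inhibition established overnight may disappear within the hour before harvest, regardless of how nuclear GR is measured.

Each independent experiment will include steroid-only, pretreatment-only, co-treatment-only and continuous arms, plus vehicle and cytokine-only controls. Medium changes will be identical.

The outcome will be 100 × normalized nuclear GR / the steroid-only value on the same blot. Planning will assume about 70% for continuous exposure and about 100% for either single phase. These values have a narrow basis, so pilot blots will check them before replication is fixed.

We will estimate the interaction as (continuous − pretreatment only) − (co-treatment only − steroid only), with a confidence interval across experiments. Negative values will indicate more than additive inhibition. Cytoplasmic and total GR will be reported separately.

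A null pretreatment-only result will suggest reversibility only if continuous exposure inhibits, and will not exclude a small residual decrease.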